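Any method that picks sequences out of a mixture may pick some more efficiently than others. Take single-cell assays that add up several probes per gene. One probe can contribute almost everything while its partners barely register, possibly because their targets are less accessible. Genes with fewer working probes read low, and sequencing deeper preserves the imbalance.

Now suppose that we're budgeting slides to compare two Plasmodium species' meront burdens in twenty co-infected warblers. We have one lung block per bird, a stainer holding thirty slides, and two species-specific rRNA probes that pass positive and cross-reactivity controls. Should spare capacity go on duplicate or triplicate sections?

Either choice repeats the same recognition steps, which narrows error bars while preserving bias. A parasite with an inefficient probe is like our under-read gene, and extra sections are like extra sequencing. We could become very confident that the wrong species predominates.

Those controls cannot guarantee that species probes find every meront in co-infected tissue. Shortfalls occur in some birds and not others, so a pilot won't suffice. Budget four consecutive sections for every block: first species, genus-wide probe, second species, and haematoxylin and eosin. That makes eighty slides. Spend the spare capacity on single-infection comparisons and on repeat genus sections to measure sampling variation. Then check each bird's species sum against its genus count, and report any deficit as unassigned.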